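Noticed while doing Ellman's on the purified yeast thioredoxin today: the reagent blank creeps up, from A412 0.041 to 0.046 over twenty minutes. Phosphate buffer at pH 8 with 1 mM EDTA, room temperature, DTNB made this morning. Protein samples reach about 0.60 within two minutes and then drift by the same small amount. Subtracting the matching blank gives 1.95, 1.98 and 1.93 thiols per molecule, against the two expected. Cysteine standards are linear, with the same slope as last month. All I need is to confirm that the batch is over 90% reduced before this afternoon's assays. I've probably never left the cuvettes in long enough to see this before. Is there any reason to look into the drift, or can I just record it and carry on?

Record it and carry on. DTNB hydrolyzes slowly at pH 8, releasing the same yellow product that thiols do, and a rise of 0.005 over twenty minutes is ordinary background. Your samples drift by the same amount, so the matching blank removes it. Even uncorrected, the drift is less than 1% of your signal.

Your replicates average 1.95 thiols per molecule, or about 98% reduced, and the lowest is 96.5%, so the batch comfortably passes. Keep it capped on ice until this afternoon's assays, and in future read the samples and blank at the same fixed time, such as five minutes.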